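How can a genome's repeat content be plausible and badly wrong? Standard software recognises dispersed elements and short repeating units. Long tandem arrays fit neither description, so they pass as unique DNA. A search for certain forms has been mistaken for a complete inventory.

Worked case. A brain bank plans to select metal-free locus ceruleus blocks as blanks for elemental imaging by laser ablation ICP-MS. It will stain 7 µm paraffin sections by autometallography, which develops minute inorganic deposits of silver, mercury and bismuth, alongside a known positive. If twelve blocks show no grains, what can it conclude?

The selection rests on one class of compound, and anything outside that class goes uncounted. Reactive deposits correspond to the recognised repeats, and other metal compounds to the overlooked arrays. Blanks chosen this way could contain metal and push detection thresholds too high.

The bank can conclude only that stainable deposits were undetected. Although the stain is more sensitive, limited evidence suggests that six or more of these blocks could map positive, chiefly for silver, probably because of chemical form. It should run both methods on adjacent sections of every candidate, since neither screens for the other, and label double negatives "metal undetected". In double positives, grains should be attributed to silver only if pretreatment with potassium cyanide, which removes silver and requires cyanide precautions, prevents them.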